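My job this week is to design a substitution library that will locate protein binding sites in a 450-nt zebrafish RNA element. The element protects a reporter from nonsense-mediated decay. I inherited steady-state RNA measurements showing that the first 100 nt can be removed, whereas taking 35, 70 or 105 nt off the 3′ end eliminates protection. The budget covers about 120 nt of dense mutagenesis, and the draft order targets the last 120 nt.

The whole order depends on that tail being required, and three inactive truncations do not show that. If the tail belongs to a dispensable structure, each cut might leave a piece that mispairs with the real core. I could spend the budget mutating sequence the element can do without. I need a firmer boundary first.

I will start by predicting the fold, and probe it if necessary. The crucial constructs will remove the entire 3′ domain, with several endpoints 5–10 nt apart just past its inner edge. Simply landing outside a stem is no guarantee. I will spread more cuts farther inward, every 20–25 nt if I cannot trust the model.

For each, I will compute (construct − no element)/(full length − no element) and choose a threshold from the variation among controls. The shortest reproducibly active construct sets my provisional boundary, preferably with active neighbors. If a deeper cut works, the tail is dispensable here, however many longer versions failed. I will stop only once further cuts, including loss of the next whole domain, remain inactive.

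Next I will combine that trim with the 5′ trim, since the two ends might substitute for each other. I will also inhibit nonsense-mediated decay. The unprotected reporter should rise, while one protected by my fragment should hardly change.

Only then will I choose the library window within the core. I will compare internal deletions with scrambled replacements of equal length, and with versions whose length is restored at either end. Rescue would suggest a length or spacing requirement, which I must not label a binding site.

Finally, I will test both core and full element at a second position, keeping the flanks if the library has to sit elsewhere.

The evidence for recovery after deeper cuts is thin, and misfolding is an unproven explanation. If none of mine restores protection, the inherited boundary stands and the tail remains a reasonable target.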